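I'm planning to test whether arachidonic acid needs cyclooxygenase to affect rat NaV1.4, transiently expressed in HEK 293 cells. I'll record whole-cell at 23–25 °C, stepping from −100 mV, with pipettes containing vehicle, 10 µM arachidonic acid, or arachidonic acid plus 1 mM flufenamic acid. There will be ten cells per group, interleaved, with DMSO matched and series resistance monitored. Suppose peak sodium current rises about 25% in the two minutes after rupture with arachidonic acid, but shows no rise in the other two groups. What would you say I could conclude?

The flat vehicle trace tells me that the rise is unlikely to be ordinary run-up after rupture. The harder question is what a flat trace means when flufenamic acid is present.

Fenamates inhibit voltage-gated sodium currents and alter their inactivation at tens to hundreds of micromolar, so 1 mM is well within the range for direct effects and far above what cyclooxygenase inhibition needs. The drug also enters from the pipette during the same two minutes as arachidonic acid, so normalising to the first sweep would not remove a developing block. Only about 20% inhibition is needed to hide the whole response, because 1.25 × 0.8 = 1.

Holding at −100 mV should lessen any block that favours inactivated channels, and some drug will escape across the membrane. Exact cancellation would also be something of a coincidence. Even so, I find an effect of that size quite plausible at this dose, and with ten cells, approximate cancellation could look like no rise. None of the three groups would reveal it.

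I would conclude that intracellular arachidonic acid increases peak NaV1.4 current under these conditions and that the increase is not seen with flufenamic acid, but I could not conclude that cyclooxygenase is required. That needs a flufenamic-acid-only group, to compare the arachidonic acid effect with and without the drug, including the voltage dependence of inactivation. I would also test an unrelated inhibitor, such as aspirin pretreatment followed by washout, with its own control. Loss of the response with an inhibitor that leaves baseline current unchanged would support cyclooxygenase dependence.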